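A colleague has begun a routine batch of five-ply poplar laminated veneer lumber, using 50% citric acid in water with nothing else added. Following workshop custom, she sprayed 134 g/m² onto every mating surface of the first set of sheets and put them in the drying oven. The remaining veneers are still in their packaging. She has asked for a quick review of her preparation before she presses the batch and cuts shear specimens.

Prepare the remaining veneers so that each joint has one sprayed face and one untreated face. Coating both suits many glues, but with citric acid alone it risks severe delamination. The acid bonds by reacting with the wood's own polymers, which must be in close contact.

She should spray 134 g/m² onto the upper faces of the lowest four plies, shielding their undersides and leaving the fifth ply bare. After marking the sprayed faces and drying at 60 °C for six hours, she should stack them marks upward, grain parallel, with the bare ply last. Pressing takes place at 180 °C, with 5 minutes at 1.5 MPa, 10 at 3.0 MPa, 2.5 at 1.5 MPa and 2.5 at 0.5 MPa. Cut edges should be closed, and dry shear should reach 1 N/mm² or more.

The case against two coats is only qualitative, and either their placement or the doubled dose could be responsible. She can check by identically processing replicate panels with a full dose on one face, half on each and a full dose on each.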